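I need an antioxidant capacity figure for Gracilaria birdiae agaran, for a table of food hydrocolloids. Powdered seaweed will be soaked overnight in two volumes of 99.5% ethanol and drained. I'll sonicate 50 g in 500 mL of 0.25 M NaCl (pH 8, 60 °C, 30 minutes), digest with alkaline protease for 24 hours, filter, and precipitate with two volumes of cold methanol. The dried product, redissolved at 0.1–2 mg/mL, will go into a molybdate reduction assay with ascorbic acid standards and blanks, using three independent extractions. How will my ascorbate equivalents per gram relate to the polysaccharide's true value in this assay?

Let's follow an agaran chain. It stays insoluble in the ethanol while pigments and some phenolics leave. Warm sonication releases it and may shorten it, but pH 8 is too mild for much desulfation. During the long digestion it loses associated protein, then methanol precipitates it, chemically much as it started.

Could phenolics travel with it and take the credit? Red seaweeds lack the abundant phlorotannins of brown ones, and small phenolics mostly remain in the two alcohol liquors. If we read tens of milligrams of ascorbate equivalents per gram, we would need roughly a percent of ascorbate-strength contaminant to dominate. Traces are likelier. Residual peptides and salt should likewise shift the figure only modestly.

Our chain then meets hot, acidic molybdate, assuming the usual phosphomolybdenum method. It hydrolyses, and its fragments reduce the reagent. Perfectly pure agaran would do the same, so this belongs to its true value in this assay.

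We should therefore expect your figure to approximate that value, without a large systematic bias. We can use the linear part of the concentration series and report milligrams of ascorbate equivalents per gram of dry extract, stating the assay time and temperature and labelling it molybdate-reducing capacity.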